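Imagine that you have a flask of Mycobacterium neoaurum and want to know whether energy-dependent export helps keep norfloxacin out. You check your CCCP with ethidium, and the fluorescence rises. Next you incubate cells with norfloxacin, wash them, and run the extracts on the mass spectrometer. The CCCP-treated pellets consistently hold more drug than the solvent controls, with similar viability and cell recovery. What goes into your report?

You write that the result supports energy-dependent efflux. The time to worry is when ethidium responds and the drug stays flat, since that can happen even with a proton-driven pump involved. You would then need knockdowns in live and fixed cells, followed by active and inactive complementation. But look at our pellets: norfloxacin itself went up, so we have no negative result to misread. Go ahead and divide treated by untreated accumulation, normalized for cell density, and report the variation across biological replicates. As always, CCCP alone cannot identify the pump.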